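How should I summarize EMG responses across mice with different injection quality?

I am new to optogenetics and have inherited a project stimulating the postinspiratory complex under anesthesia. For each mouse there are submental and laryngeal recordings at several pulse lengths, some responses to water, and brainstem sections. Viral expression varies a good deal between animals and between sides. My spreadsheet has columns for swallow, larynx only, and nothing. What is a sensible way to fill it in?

Add a fourth column for trials in which both muscles fire but the larynx peaks first. Poorly and unevenly transfected mice do not necessarily lose their submental burst. They can give this atypical mixed response, which your present sheet would either count as a swallow or bury under "larynx only."

To sort trials, take the time of the laryngeal peak minus that of the submental peak. Water swallows should give a positive value. Also fit a line to burst duration versus pulse duration, keeping animals and response patterns apart.

A real swallow has a positive difference and runs its own course, so it continues past short pulses and its line is about flat. It may be smaller than a water swallow. The lookalike has a negative difference, ends within the pulse, and gives a rising line. Plain laryngeal activation rises too, but has little submental activity. Flag whatever you cannot place.

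Show the atypical animals separately. Support for the expression link is still slim, so test it with blinded left and right neuron counts.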